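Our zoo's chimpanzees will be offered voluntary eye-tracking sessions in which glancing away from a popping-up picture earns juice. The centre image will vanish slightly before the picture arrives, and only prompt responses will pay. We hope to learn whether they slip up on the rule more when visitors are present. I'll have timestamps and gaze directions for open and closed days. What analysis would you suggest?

First find out whether visitors change when they respond. In macaque gap tasks and rushed human ones, accuracy plunges below chance roughly 100 ms after the cue and then recovers. If chimpanzees share this, hurrying alone could spoil their average.

Calculate gaze-shift onset minus picture onset for all trials, and chart accuracy against it separately for open and closed days. Outcomes vary between research groups, so rely on your own charts. Where accuracy never levels, try accepting later responses, beyond 300 ms. Compare lapses only after each curve reaches its plateau.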